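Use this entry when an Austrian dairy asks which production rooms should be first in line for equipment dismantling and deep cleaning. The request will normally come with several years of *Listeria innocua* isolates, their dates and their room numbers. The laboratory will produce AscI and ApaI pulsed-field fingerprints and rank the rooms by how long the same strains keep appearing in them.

1. Enter every isolate with a good AscI pattern. Some abundant dairy types recur for years without giving usable ApaI patterns, so a two-profile requirement can push a chronically contaminated room down the ranking.
2. Sort ApaI failures by AscI type and by run. Our working view is that they reflect the strain, but failures that followed runs regardless of type would point us to technique.
3. Digest fresh, well-washed plugs of a few failing isolates with each enzyme, including a control that ApaI cuts. If the control fails, the check says nothing about the isolates, so correct the procedure and repeat.
4. If the isolates now cut, use fresh plugs and both enzymes. If they alone fail ApaI again, try AscI typing of the collection first, since it keeps them in view.
5. Label them "ApaI non-typeable", but do not link rooms by that label, because different sequence types share it.
6. Rank the rooms with and without these isolates to reveal what exclusion hides. Recurrence can also reflect reintroduction, so mention this in the report, and base the cleaning order on the full ranking.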